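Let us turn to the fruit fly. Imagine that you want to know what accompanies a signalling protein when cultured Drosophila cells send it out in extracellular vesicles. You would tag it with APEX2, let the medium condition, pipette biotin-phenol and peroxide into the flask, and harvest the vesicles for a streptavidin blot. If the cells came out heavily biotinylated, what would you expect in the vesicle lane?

Plan on seeing no labelling there. In human HEK293 cells overexpressing APEX2-GABARAP, that procedure labels the cells while the vesicles remain undetectably labelled, even with the fusion in the preparation. Labelling them as a pellet does give signal. For flies the question is unsettled, so borrow the order that works in the human cells. Pour off the medium first, spin out debris, concentrate it, and precipitate the vesicles with polymer. Give that intact pellet its own biotin-phenol and peroxide, quench, and blot it beside a no-peroxide pellet, keeping your fly cells in a separate reaction.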